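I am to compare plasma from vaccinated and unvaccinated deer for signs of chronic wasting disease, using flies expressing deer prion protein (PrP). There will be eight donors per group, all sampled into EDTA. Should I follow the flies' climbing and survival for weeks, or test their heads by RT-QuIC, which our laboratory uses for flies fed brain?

The quicker option earned its reputation on a different inoculum. Sensitivity needn't carry over between materials, and a test blind to the new one makes any two groups look alike. Here, brain gives both seeding and sick flies, whereas infected plasma gives sick flies without detectable seeding. Scarcity or different propagation might explain that. With RT-QuIC, I could lose a real vaccine effect among uniformly negative wells.

So I will measure climbing and survival. Each plasma goes to PrP flies and driver-matched non-PrP flies, alongside buffer and known infected and uninfected EDTA plasma. I'll follow three vials of 15 females, fit one climbing slope per vial, and count deaths three times weekly. Faster decline than with uninfected plasma, confined to PrP flies, will be a presumptive positive, supported by earlier death. As no cutoff is validated, I'll confirm positives independently in the deer.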